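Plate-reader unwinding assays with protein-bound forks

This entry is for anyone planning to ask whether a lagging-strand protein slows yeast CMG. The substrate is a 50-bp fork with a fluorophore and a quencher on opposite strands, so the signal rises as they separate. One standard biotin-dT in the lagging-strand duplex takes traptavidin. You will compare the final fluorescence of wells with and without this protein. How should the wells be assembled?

Put CMG on the DNA before the traptavidin. Traptavidin that is present during loading can halve unwinding on this fork, and fluorescence cannot tell that loss from a stalled motor. It probably hinders CMG binding, although CMG may bind in an unproductive state. Loading first removes the inhibition in either case.

1. Run a pilot gel shift to find a traptavidin amount and time that saturate the fork, because unoccupied forks would hide a real block.
2. Incubate 5 nM bare fork with 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C. This loads the helicase with nothing in its way.
3. Add traptavidin under the pilot conditions.
4. Add an equal volume of 5 mM ATP mix containing excess free biotin, and read for 10 minutes at 30°C. The biotin prevents traptavidin from binding strands after they separate.
5. Run samples on a native gel, with the label on the biotinylated strand. The bound fraction should match that of a reaction without free biotin, showing that binding preceded unwinding. The plate signal cannot establish this.
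6. Include traptavidin-free and traptavidin-first wells on the same plate, so that you can see what the order contributes.
7. Challenge the protein-bound duplex with free biotin and no helicase, at the assay's temperature and duration, and check it on a gel. Ordinary streptavidin comes off duplex biotin-dT under this challenge while staying on single strands, which can mimic bypass. If your protein falls off, change the attachment. A PEG4 spacer between biotin and base greatly reduces streptavidin loss.

If both orders inhibit, run a single-turnover time course and a melting assay before calling the block steric, since proteins can also stabilize the duplex. If only the traptavidin-first wells are low, assign the loss to loading.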